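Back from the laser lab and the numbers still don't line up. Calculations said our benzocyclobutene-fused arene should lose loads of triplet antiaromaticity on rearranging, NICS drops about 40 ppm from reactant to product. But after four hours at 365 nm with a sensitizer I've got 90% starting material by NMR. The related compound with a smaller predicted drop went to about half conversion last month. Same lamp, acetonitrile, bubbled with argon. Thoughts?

My best bet is that the triplet either isn't forming efficiently or decays before it rearranges. Your calculation could still be right, because a NICS drop says little about the barrier and needn't rank conversions. I'd consider these, in order:

- Energy transfer may be uphill. Compare both substrates' triplet energies with the sensitizer's, which should ideally be at least 3 kcal/mol higher. Thioxanthone is about 63, benzophenone 69 and xanthone 74 kcal/mol, though xanthone absorbs weakly at 365 nm.
- The triplet barrier may be too high. Calculate the first bond-changing transition state for both compounds. Much above 10 kcal/mol will struggle against decay, and warming to 50 or 60 °C helps only in borderline cases.
- The triplet may be too short-lived. Strongly antiaromatic triplets can relax to geometries that cross quickly to the ground state, and the intermediate diradical may simply reclose. That usually calls for changing the substituents.
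- The conditions may have drifted. Residual oxygen, a trace quencher or weaker illumination could each do it. Repurify, use three freeze-pump-thaw cycles, and check that the sensitizer survives and dominates the absorption at 365 nm.

The quickest test is to irradiate the old compound, the new one and a 1:1 mixture side by side, at matched concentrations with an internal standard. Sample at one, two and four hours. If the old one now fails alone, fix the setup. If the new one suppresses it, that sample is quenching the sensitizer or its partner unproductively. If it has no effect, suspect poor energy transfer. Conversion that stalls early suggests product quenching, reversal or sensitizer bleaching.

If the laser lab has nanosecond transient absorption, measure the sensitizer's triplet lifetime against substrate concentration. Quenching around 10⁹ M⁻¹ s⁻¹ or faster points to trouble after transfer.

Failing that, try direct irradiation in quartz at the substrate's absorption band. And if the missing 10% is clean product that's still growing, run it overnight.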